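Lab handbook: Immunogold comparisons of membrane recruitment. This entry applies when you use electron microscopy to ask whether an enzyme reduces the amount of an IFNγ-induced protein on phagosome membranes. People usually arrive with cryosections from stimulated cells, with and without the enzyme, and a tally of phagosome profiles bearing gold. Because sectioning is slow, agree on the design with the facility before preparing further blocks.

1. Titrate IFNγ before embedding. Try 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml for 24 hours, assessing abundance and loading by immunofluorescence. Strong induction can hide inhibition, and too little is known to borrow another system's window.
2. Embed cells from the lowest dose giving reliable gold labelling, an intermediate rising dose and the routine dose. A limited amount of enzyme is most likely to show its effect when target is scarce.
3. Include active enzyme, inactive mutant and vector, with matched target expression. This separates catalysis from differences in supply.
4. Sample 20–40 profiles per condition per experiment systematically by morphology. Choosing by gold would exclude the most depleted membranes.
5. Record particles per micrometre of membrane, minus background, under identical labelling conditions. A positive tally treats five particles and fifty alike.
6. Report 1 − (mean active density / mean control density) for each dose, with intervals across experiments, because profiles from one block are not independent.
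7. Accept "no effect" only when density is unchanged from near threshold upwards. High-dose tallies alone leave the question open.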